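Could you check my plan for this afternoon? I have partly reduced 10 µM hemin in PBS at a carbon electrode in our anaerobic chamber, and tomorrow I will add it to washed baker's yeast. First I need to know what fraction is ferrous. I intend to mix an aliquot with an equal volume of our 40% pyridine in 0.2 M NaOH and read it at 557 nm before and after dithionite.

Go ahead with that reagent. It causes trouble when it touches intact yeast, where the ferrous signal climbs, probably because damaged cells release reductants. Such samples need a brief 10% pyridine wash and removal of the cells first. Your hemin has not met any yeast yet, so there is nothing to leak.

Mix equal volumes anaerobically, using fresh, deoxygenated reagent without ferricyanide, and seal the cuvette inside the chamber. Scan, add dithionite, and scan again. After blanking and baseline correction, percent reduced is 100 × A557 before / A557 after.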